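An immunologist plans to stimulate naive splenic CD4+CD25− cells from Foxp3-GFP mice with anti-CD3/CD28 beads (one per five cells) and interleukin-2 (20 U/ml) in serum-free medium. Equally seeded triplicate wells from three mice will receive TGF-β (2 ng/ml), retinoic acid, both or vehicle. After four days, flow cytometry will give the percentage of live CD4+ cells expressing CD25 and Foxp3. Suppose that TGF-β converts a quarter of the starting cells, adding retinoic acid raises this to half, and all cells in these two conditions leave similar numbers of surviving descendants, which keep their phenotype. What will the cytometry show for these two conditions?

Let's follow 100 starting cells through each condition. With TGF-β alone, 25 convert and 75 do not. With retinoic acid added, 50 convert and 50 do not. If each leaves about n surviving descendants of the same phenotype, we finish with 25n positive cells out of 100n in the first well and 50n out of 100n in the second. The expansion factor cancels.

We should ask whether a percentage could mislead us, since retinoic acid might raise the positive fraction just by restraining the Foxp3-negative cells. How much restraint would that take? To move from 25% to 50% with no extra positive cells, we would have to shrink the negative population from 75n to 25n, a threefold selective loss. But we are given similar numbers of surviving descendants for all cells in both conditions, which covers both division and death. That explanation is excluded here, and small differences would move the result by only a few percentage points.

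We should also check that the gate captures the converted cells. Activation induces CD25 on many Foxp3-negative cells, but those fall outside the double-positive gate. Converted cells receiving bead stimulation and interleukin-2 should be CD25-positive at day four, and activation alone induces little Foxp3 in mouse cells. The GFP reporter should therefore track conversion well, especially as the descendants keep their phenotype.

So we expect about 25% of live CD4+ cells to be CD25+Foxp3+ with TGF-β alone, and about 50% with TGF-β plus retinoic acid. Because the wells were seeded equally and expand similarly, the combination will also contain about twice as many Foxp3-positive cells. Under these assumptions, the doubled percentage faithfully reports doubled conversion.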